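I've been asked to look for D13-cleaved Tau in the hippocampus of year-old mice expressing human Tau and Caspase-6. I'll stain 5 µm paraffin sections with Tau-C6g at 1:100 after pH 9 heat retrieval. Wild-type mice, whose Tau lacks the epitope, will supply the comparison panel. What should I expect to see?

I would be identifying a molecule purely by where an antibody sticks. A section offers thousands of proteins, and binding to any of them gives the same colour.

Here I would read that colour as cut Tau, yet under these conditions Tau-C6g also labels wild-type brain, through a target nobody has identified. So I expect stained neurons in both panels, and could end up reporting cleavage where there is none.

Since this staining can't establish D13 cleavage, I'll request frozen tissue for a denaturing blot. My standard will be 200 ng of recombinant human Tau digested with 330 ng of active Caspase-6 at 37°C for one and four hours, run beside 20 µg of each lysate. I'll count a Tau-sized band only if wild-type brain and undigested Tau lack it. If no band appears, I'll write "inconclusive", because the antibody can detect the standard and still miss cleaved Tau from brain.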